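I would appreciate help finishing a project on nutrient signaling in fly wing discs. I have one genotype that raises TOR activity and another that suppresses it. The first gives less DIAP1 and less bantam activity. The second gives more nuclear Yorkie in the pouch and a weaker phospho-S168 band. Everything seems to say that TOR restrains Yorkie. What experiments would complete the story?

Measure Yorkie-dependent transcription in both genotypes, because each half of your story has another explanation. High TOR can reduce both anti-apoptotic products while Yorkie works normally. Low TOR can leave Yorkie nuclear and underphosphorylated, yet less bound to its targets and less productive.

1. Image fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter, verifying their sensitivity with yki RNAi. Keep all three, since ex-lacZ can miss TOR inhibition at 25°C and respond only with stronger GAL4 induction at 29°C.
2. Compare DIAP1 staining with the diap1 reporter. Protein loss with steady transcription suggests a route around Yorkie.
3. Resolve conflicts by Yorkie ChIP, using 150–200 discs per genotype and IgG, unrelated-locus and knockdown controls. For enough low-TOR tissue, induce inhibition throughout grown discs 8–10 hours before dissection.

Claim reduced activity only where transcription falls, preferably with lower occupancy and unaffected unrelated genes. That may well be your low-TOR genotype, contrary to your model. These patterns have not been widely replicated, so let your measurements decide.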